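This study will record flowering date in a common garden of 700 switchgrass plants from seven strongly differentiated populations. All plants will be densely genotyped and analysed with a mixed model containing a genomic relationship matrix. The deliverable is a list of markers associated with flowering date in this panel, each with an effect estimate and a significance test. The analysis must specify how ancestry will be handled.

Fixed ancestry terms can impair genomic prediction in switchgrass when plants are ranked within a distinct population absent from training. That finding varies between labs, and prediction projects should check it by holding out entire populations. This study tests marker associations and ranks no new population, so standard structure correction applies. Without it, markers could appear associated with flowering merely because both differ with ancestry.

1. We will adjust flowering dates for field design, and remove markers with poor call rates or very rare alleles.

2. We will compute the relationship matrix and derive principal components from markers pruned for linkage disequilibrium, choosing the number of components from the scree plot.

3. We will test each marker as a fixed effect, alongside those components and a random polygenic effect.

4. We will inspect quantile-quantile plots for remaining inflation and control the false discovery rate at 5%.

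We will retain the ancestry correction and report the markers that pass this threshold, with their effects and standard errors.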